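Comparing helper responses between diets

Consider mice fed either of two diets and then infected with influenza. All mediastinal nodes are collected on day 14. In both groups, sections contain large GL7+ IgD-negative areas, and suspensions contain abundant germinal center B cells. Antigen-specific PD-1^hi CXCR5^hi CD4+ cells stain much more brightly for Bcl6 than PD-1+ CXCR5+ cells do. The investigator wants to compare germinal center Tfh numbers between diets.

Use the conventional gate. Multiply its fraction of live cells by each node's live cell count, and compare diets with the mouse as the experimental unit.

This gate can mislead when sampling precedes germinal centers, because its early occupants have only intermediate Bcl6. Here, both groups have established germinal centers, and the gated cells clearly exceed that level. They can therefore be reported as GC-Tfh cells without further staging. Experience with the gate varies between laboratories, so repeat those two checks if an earlier harvest is ever added.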